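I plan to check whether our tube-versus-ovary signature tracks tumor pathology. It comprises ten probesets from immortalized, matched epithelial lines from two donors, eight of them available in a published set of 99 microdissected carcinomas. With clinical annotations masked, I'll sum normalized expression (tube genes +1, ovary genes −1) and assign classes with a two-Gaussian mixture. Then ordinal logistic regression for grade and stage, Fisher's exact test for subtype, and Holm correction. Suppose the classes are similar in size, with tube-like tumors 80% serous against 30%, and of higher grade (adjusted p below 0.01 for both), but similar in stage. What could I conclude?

A signed sum works when its genes are measured in comparable cells and still vary meaningfully there. Your signature comes from pure cultured epithelium, so in bulk tumors it could end up reading stromal or immune content. Microdissection largely removes that problem. Culture effects, having only two donors and losing two probesets could all weaken the score, but noise would tend to blur associations, and it wouldn't produce 80% against 30% serous in independent samples. Those limits matter more for what the score means, because carcinomas can gain or lose differentiation programs and needn't retain the expression of their parent tissue.

The mixture model also assumes two components, and it will split a continuum if that is what you give it. However, you are setting the boundary without the annotations, so it can't be tuned toward a clinical result. With about 50 tumors per class, you have roughly 40 serous cases against 15, and moving a handful of borderline tumors wouldn't erase that gap. The cutoff could alter the effect size somewhat, but it is very unlikely to have created the association.

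Grade and subtype may overlap, since serous carcinomas are often high grade. A 50-point difference in serous share could account for much of the grade association. That leaves your question about tracking pathology intact, although you would need subtype in the ordinal model before claiming that the score carries separate information about grade.

You could conclude that the signature does track pathology in this cohort: tube-like tumors are more often serous, with an odds ratio of about nine, and are of higher grade, with no detected difference in stage. Report that as an association between a normal-cell-derived expression score and tumor phenotype. It is compatible with a tubal origin for many serous carcinomas, though it doesn't establish where any tumor arose.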